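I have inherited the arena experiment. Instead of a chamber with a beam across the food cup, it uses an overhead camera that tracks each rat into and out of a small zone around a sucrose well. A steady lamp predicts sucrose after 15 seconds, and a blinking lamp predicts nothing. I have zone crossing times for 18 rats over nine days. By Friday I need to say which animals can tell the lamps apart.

My first thought is zone occupancy. But a rat that darts in repeatedly, or merely arrives earlier, could know the lamps perfectly well and accumulate similar time under both. A camera doesn't change that, and neither would an occupancy ratio.

So I need three numbers per trial: zone entries, percentage of cue time inside, and 15 seconds minus arrival latency. No visit means three zeros. I'll treat already being inside as immediate arrival.

The weighting has to belong to the individual rat. I'll stack its trials from both lamps and all nine days, z-score each column, and run principal component analysis on that rat alone, without lamp labels. Standardizing each lamp separately would erase my answer. I'll point the first component toward greater approach, average its scores by lamp and day, and present them beside all three raw curves.

Could the component just reflect drift across days? Yes, and its support comes from one laboratory's magazine data, so I'll check the loadings and whether it follows each rat's clearest measure. Nobody gets labeled a nonlearner unless every measure agrees.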